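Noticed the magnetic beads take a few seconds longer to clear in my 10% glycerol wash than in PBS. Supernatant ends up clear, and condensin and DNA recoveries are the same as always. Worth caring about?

No. A 10% glycerol buffer is roughly a third more viscous than PBS, so the beads take a little longer to reach the magnet. With a clear supernatant and unchanged recoveries, just let them finish collecting and carry on as usual.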